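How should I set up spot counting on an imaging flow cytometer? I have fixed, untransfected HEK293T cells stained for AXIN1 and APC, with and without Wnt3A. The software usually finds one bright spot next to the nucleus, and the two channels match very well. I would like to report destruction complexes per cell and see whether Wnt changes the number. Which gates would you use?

Most people would gate on focused single cells and count double-positive spots. In HEK293T, that may count aggregates made by the line's own adenoviral E1B-55k. It traps endogenous AXIN1, APC, DVL2 and tankyrase, usually in one perinuclear body of 1–4 µm, so even untransfected cells give excellent overlap.

Add an E1B-55k channel and set its threshold on a line lacking the protein. Fill holes in the resulting mask, because E1B-55k coats the outside of the body, and allow a margin for resolution and channel misalignment. Tally overlapping spots separately, then remove them before thresholding dimmer foci. Avoid gating by size or position alone, since neither proves an artifact.

These bodies are obvious in some labs and scarce in others, and the masking rule is unbenchmarked, so check your assignments against confocal stacks. Your cytometer may miss native complexes altogether.

Finally, repeat the Wnt comparison with two E1B-55k siRNAs and a control, verifying depletion by immunoblot at about 72 hours. Confirm it in a WNT-competent line without E1B-55k too.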